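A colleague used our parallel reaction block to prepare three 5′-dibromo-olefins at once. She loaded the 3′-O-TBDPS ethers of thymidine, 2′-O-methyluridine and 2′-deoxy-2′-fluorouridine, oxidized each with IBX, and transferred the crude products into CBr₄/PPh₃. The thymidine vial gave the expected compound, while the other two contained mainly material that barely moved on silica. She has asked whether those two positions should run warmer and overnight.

Neither change is likely to help. These two uridines need their base protected, even though thymidine does not. Otherwise they form a polar dead-end product, perhaps through reaction of uracil with the 5′-aldehyde. She should return to the 5′-dimethoxytrityl precursors and benzoylate N3 using benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine at room temperature for 3–4 hours. Only then should she detritylate, verify loss of the NH by NMR, and rerun one small vial of each. Roughly half of each protected alcohol should become olefin.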